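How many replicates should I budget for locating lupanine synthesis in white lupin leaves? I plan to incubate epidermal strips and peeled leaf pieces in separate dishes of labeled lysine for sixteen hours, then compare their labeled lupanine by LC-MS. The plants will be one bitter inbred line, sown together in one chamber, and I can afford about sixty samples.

Best answer: Variation between plants is the usual concern, but a single inbred line grown together should keep that manageable.

I would look harder at the hours your samples spend as fragments. Isolation can alter one tissue more than another, and because that error recurs in every dish, replication just makes the wrong answer more precise.

In narrow-leafed lupin, the epidermis is a major producer but loses nearly all its alkaloids within six hours in medium. The cause is unknown, and for white lupin this is only a suspicion. If it applies, your strips could consistently look inactive. Comparing their unlabeled lupanine before and after sixteen hours would show whether the loss occurs.

Spend six samples on that check, and thirty on leaves labeled intact. Starting from the narrow-leafed lupin conditions, supply 5 mM labeled lysine through the petiole and harvest three leaves each at 0, 6, 10, 18 and 24 hours. Peel only then, freezing both fractions immediately. Use the remaining samples for unlabeled controls and extra early replicates. A source should tend to lead in labeled product and percent labeling without simply holding more labeled lysine. Reserve some leaves to confirm the site by imaging or gene expression.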